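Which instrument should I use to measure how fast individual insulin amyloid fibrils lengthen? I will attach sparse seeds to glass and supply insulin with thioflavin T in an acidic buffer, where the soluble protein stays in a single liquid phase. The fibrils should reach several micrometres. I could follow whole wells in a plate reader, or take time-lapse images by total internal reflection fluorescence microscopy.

Best answer: Timing assembly from stained images calls for some thought about what else is bright. If a precursor already shines, product can form without an obvious change in the picture. That happens with protein condensates, which can stay round and look equally bright while the sample develops amyloid.

That problem requires droplets, however, and your single-phase solution has none. Dissolved insulin gives very little signal, so each fibril will appear as a bright line extending over a dark background. You will be measuring the product's length directly, whereas a plate reader would merge all the fibrils into one number.

Use the microscope. Trace well-separated fibrils through successive frames, plot length against time, and report the distribution of growth rates.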